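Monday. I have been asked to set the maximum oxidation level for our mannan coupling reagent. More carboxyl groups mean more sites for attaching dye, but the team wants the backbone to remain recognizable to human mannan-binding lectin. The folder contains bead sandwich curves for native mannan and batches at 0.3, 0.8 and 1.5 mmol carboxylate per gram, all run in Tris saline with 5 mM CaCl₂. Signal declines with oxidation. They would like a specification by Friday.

Every curve was collected at 5 mM calcium, although the batches differ in carboxylate content and this lectin depends on calcium. That condition can make carboxylated mannan look disproportionately weak, so my cutoff could reject a usable batch. At 100 ng/mL, even the most oxidized material supplies just 0.15 µM carboxylate, but that only excludes bulk depletion. Local calcium association, screening or a change of conformation could still matter.

I need new curves before I set a limit.

First, I will make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 and 100 mM CaCl₂. Each sample stays at its assigned level for capture, washing and detection. All four materials get twofold dilutions from 100 ng/mL, continuing well under 3 ng/mL because native mannan may saturate around there. Every buffer gets blanks and a check that EDTA in excess of calcium eliminates binding.

Next, for each batch and buffer, I will compute R = oxidized concentration / native concentration at matching unsaturated, blank-corrected signal. If R shrinks and native mannan stays put, some of the penalty belongs to the buffer. I will compare batches at the lowest calcium where R has flattened, extending the series if necessary. I expect some loss to remain, and there is no established factor for converting the old data.

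I will also run 5 mM calcium with 75 mM added NaCl, which matches the ionic strength at 30 mM calcium. Similar recovery would suggest general screening, a possibility that remains unsettled. Before attributing residual loss to shorter chains, I will check molar mass by size-exclusion chromatography with light scattering.

The specification will show the whole series and describe combined capture and detection, not affinity per residue. High calcium is diagnostic, so if the reagent must work under physiological conditions, its cutoff also needs curves near 1.2 mM free calcium.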